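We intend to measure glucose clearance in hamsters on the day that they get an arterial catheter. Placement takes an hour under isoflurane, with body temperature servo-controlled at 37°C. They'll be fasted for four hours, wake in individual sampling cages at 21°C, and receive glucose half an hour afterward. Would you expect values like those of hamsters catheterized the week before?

Your assay falls just after an external control is switched off. If the built-in control is slow to restart, measurements in that window describe a passing disturbance instead of the resting state.

Here the hamsters may be losing heat as you sample. Both cooling and the effort of rewarming alter glucose handling, as does surgery, so I'd expect the values might differ, though I can't promise a direction. You could mistake that for their normal metabolism.

Rats warmed throughout isoflurane surgery can still be near 34.5°C about 45 minutes into recovery at 21°C, probably because their defenses against cold remain weakened after the gas clears. Whether hamsters match that needs checking. Log core temperature every five minutes in a pilot, and give postoperative cages about six hours half over a 37°C mat. Follow temperatures through 24 hours, and run the assay on a later day, once they are stable without heating.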